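Antibody depletion is meant to reveal what a cell type does by taking it away. Yet removing nearly all of a mouse's neutrophils barely slows the breakdown of an oxidation-sensitive implant, whereas disabling oxidant production in these and related cells essentially stops it. Possibly the few survivors supply enough oxidant.

In general, a negative result excludes a role only if too little remains to do the work.

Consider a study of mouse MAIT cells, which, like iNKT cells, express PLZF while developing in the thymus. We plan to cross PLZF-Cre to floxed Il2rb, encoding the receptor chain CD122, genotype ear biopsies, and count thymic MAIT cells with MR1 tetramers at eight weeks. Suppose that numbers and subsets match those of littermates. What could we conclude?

Removal is here inferred from the choice of tool. Wherever that is done, an unseen remainder may sustain the function and make the target seem unnecessary. Cre corresponds to the antibody, surviving receptor to the surviving neutrophils, and MAIT maturation to implant breakdown. The risk is that a real requirement for CD122 is dismissed. Counting escapers will not suffice, though, since a cell can lose the gene and keep the protein.

In iNKT cells, PLZF-Cre excises Il2rb late and only partly, leaving residual receptor. This probably explains their normal development despite a severe germline defect. For MAIT cells it is a suspicion to test. Genotype sorted cells at each stage, and calculate residual CD122 fluorescence as (deleted − background) / (stage-matched control − background). Include germline knockouts aged four to six weeks. Unless most cells lose the protein before the step in question, conclude only that MAIT cells tolerate the loss achieved.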